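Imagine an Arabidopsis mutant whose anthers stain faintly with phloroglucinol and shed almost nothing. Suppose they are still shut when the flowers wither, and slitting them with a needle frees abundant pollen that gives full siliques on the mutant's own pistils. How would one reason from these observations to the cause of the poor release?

Shedding requires both a supply of pollen and an exit. Faint staining alone cannot say which is missing, since pale anthers can open normally while most of their grains abort, as in cand1-3.

Here each requirement is observed directly. Abundant grains that set seed establish the supply. Anthers still shut at withering are well past the normal time of opening, so the exit is missing, and providing one with a needle restores release. The ordinary reading therefore holds: conclude that failed dehiscence causes the poor shedding.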